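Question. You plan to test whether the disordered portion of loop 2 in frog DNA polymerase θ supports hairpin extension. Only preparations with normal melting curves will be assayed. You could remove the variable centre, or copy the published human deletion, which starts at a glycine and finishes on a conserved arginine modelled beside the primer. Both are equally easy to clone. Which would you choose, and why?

Model answer. Gross misfolding is the usual fear with deletions, but the melting curves screen for that.

The harder problem is that a borrowed mutation is being trusted to affect just one function. Where two functions use the same piece of protein, both can fail, and the intended one takes all the blame. Thus a mutation used to separate the gene regulator YAP from its partner TEAD also loosens its association with SRF, making TEAD seem necessary for responses that do not need it.

Here the intended target is the disordered stretch, and the likely second casualty is a grip on the primer. The copied deletion could make a dispensable stretch look essential.

I would remove the centre. In fish Pol θ, the published boundaries cripple hairpin extension because they include one primer-binding hinge arginine, and putting it back restores roughly normal activity. For the frog this is a suspicion, which I would test with the published deletion, the same deletion with its arginine restored, and an arginine-to-alanine mutant of the intact protein. I would titrate each over a thousandfold range. If the central deletion and add-back work while the point mutant struggles, the defect belongs to the hinge.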